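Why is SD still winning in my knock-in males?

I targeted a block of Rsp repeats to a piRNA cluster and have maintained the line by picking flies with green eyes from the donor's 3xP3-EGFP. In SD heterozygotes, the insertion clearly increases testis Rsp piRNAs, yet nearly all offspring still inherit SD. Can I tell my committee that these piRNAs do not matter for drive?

Those green eyes mean a strong promoter still sits inside your cluster. It could hide an effect even with piRNAs elevated, although the evidence comes from a single construct. Delete the cassette with Cre if it is floxed, or by editing otherwise. Outcross any Cre, verify the deletion and surviving repeats by PCR, and remeasure drive and piRNAs against background-matched parental and green-eyed males. Then seek agreement by increasing endogenous Rsp piRNAs. A kipferl mutant provides support only if replicated sequencing confirms that increase in testes of the genotype you cross.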